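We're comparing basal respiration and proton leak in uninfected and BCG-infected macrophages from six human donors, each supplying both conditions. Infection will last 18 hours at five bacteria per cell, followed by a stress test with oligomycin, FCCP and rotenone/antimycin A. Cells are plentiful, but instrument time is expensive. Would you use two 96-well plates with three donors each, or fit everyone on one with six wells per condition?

Most people would worry about variation between plates, but each donor supplies a control that can sit beside the infected cells, so your comparisons stay within a plate.

I'm more interested in when your zero gets measured. It comes last, after the system has been driven hard, yet it is applied to readings from the undisturbed state. If driving the system starts up another process that produces the same signal, that process gets deducted from measurements it never contributed to.

For you, zero means oxygen consumption after rotenone/antimycin A. At your bacterial load, giving FCCP beforehand can send this above the initial rate. An oxidative burst is probably responsible, although that hasn't been tested directly. Basal respiration and leak would be underestimated or even negative, and if the bias recurred across donors, it would look like reproducible biology.

Pay for two plates, because both parameters need a non-mitochondrial rate from matched wells that receive no FCCP, and one plate leaves too little room. Give each donor's infected and uninfected cells six standard wells and six in which port B holds vehicle. Three donors will then occupy 72 wells. Keep injection times identical, and confirm that the arms agree before port B. Separately for every donor and condition, average the vehicle wells' minima after rotenone/antimycin A, then deduct that from the last baseline for basal respiration and from the oligomycin minimum for leak.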